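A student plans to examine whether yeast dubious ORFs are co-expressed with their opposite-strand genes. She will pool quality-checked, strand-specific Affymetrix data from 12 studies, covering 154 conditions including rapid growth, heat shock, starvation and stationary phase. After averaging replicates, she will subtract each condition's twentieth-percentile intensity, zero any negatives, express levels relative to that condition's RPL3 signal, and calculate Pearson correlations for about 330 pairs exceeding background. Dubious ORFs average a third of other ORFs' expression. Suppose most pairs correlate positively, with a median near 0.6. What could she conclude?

A median correlation of 0.6 seems to suggest that dubious ORFs are co-expressed with their opposite-strand partners. However, both members of every pair are divided by the same RPL3 signal. RPL3 encodes a ribosomal protein, and its transcript falls severalfold or more during heat shock, starvation and stationary phase. Both ratios will therefore rise together in those conditions, even for unrelated genes. That swing could easily produce a correlation of 0.6, especially as Pearson correlations are sensitive to extreme values.

She should renormalise using many genes, then compare true pairs with shuffled pairs of similar expression, accounting for study and residual background. As it stands, her result would not establish co-expression.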